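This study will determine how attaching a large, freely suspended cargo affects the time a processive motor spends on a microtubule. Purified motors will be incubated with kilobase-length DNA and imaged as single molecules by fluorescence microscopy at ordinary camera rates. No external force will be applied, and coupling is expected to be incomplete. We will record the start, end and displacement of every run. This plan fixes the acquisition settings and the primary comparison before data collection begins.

The primary outcome will be the ratio of mean durations with and without cargo. Negligible drag does not justify expecting a ratio of one, because a slowly diffusing cargo may let a detached motor reattach between frames, joining successive runs.

Our working expectation is an increase of roughly 35-50%, appropriate to kinesin-1 with 3 kb of DNA. Support for that value is limited, so recording time, illumination and filament length will allow for a twofold increase.

Cargo will carry a second fluorophore. Colocalized and cargo-free runs from the same chambers will be analyzed separately, since a cargo-free majority would dominate a pooled mean. Both fits will share one minimum duration, and the ratio will receive a bootstrap interval.

We will estimate the added rebinding probability from τ_cargo = τ_bare/(1 − p), assuming short gaps and unaltered intrinsic detachment. A single-exponential distribution will not count against rebinding. Controls will cover velocity and cargo-only binding, and higher salt will test whether the ratio falls as predicted.

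Both means will be reported. The ratio will not be applied to tensioned tethers, where resolvable detachments appear as backward slips.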